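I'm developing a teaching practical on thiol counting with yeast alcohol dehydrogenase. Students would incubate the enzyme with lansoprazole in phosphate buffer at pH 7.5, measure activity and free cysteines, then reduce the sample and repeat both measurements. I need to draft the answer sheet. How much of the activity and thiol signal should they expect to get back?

You'll need a pilot run to get that number. Full recovery assumes the disulfide made by acid-activated drug, and your protocol has no acid step. With unacidified omeprazole on purified Giardia triosephosphate isomerase, DTT merely halts inactivation, leaving activity low and thiols blocked. For your enzyme and drug, that is a risk to check.

1. Confirm that the drug inhibits, then add 5 mM DTT at roughly 75%, 50% and 20% remaining activity. Follow no-DTT and no-drug samples as well. Score an increase as recovery and a plateau as none.

2. Take samples before and after 15 minutes in 5 mM DTT. Clear them by centrifugation, desalt, and count thiols with 1 mM Ellman's reagent in 5% SDS against identically processed untreated enzyme.

3. If activity stays down, compare reduction with and without denaturant to look for a buried disulfide.

If both signals return, write the sheet around reversible modification. If neither does, have the students explain the difference between stopping a reaction and reversing it.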